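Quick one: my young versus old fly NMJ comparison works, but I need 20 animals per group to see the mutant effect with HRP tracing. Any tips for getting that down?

Your best gain will probably come from measuring something that changes more consistently than HRP length, since membrane persists after synapses fail and, on flight muscle, failing arbors can even grow. Add Synapsin and postsynaptic dPak, identify boutons by HRP alone so that empty ones count, and score the fraction carrying each marker, with thresholds fixed from young controls. Alternatively, add Brp and count puncta per complete terminal, or per fixed region and depth in flight muscle. With a glutamate receptor antibody, you can score the fraction of receptor clusters lacking Brp, which also depends little on arbor size.

Before staining anything, rescore your existing images blind for fragmentation and bouton number, and check where the variance lies. If terminals differ a lot within a fly, average three or four per animal, keeping the fly as your n. If flies or batches differ most, extra images won't help much, so use one sex, the same identified muscle and controlled rearing density. Stain genotypes together, and include batch and muscle size in the analysis.

You could also try a later age, provided most mutants survive. If the young groups reliably match, put more of your dissections into the old ones, though testing age dependence still needs both.

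Required n scales with the square of the noise-to-effect ratio, so cutting the standard deviation by 30%, or enlarging the effect by about 40%, takes you from 20 to roughly 10. The gain from markers will depend on your mutant, so pilot them alongside length in the same eight flies per group, then fix your choice and sample size before the next cohort.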